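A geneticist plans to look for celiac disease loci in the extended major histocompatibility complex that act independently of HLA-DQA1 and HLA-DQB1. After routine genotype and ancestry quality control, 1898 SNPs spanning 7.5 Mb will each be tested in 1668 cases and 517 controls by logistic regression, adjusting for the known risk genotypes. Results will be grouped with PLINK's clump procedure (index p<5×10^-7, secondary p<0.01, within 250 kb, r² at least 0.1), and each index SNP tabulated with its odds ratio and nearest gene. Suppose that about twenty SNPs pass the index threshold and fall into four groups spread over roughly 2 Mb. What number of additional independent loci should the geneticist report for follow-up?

Clumping takes the most significant SNP, assigns to it the associated SNPs that lie within 250 kb and have r² of at least 0.1 with it, and repeats with those left over. It never tests whether one index SNP remains associated once another is in the model. Two SNPs more than 250 kb apart can head separate groups even if they are perfectly correlated.

In much of the genome this is a reasonable approximation, because linkage disequilibrium usually fades within that distance. In the MHC, conserved haplotypes extend for megabases. These include the A1-B8-DR3 haplotype, which carries DQ2.5 and is common among people with celiac disease. A single causal variant on such a haplotype could produce significant SNPs across the whole 2 Mb, which the window would necessarily cut into several groups. Adjusting for DQ genotype removes the DQ effect as far as the model captures it, but does not make the remaining SNPs independent of one another. If the adjustment is coarse, for example missing gene dosage, some could still be tagging DQ itself.

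The geneticist therefore cannot yet give a number of independent loci, and should report four clumps of association that may represent fewer signals, quite possibly one.

The count can be obtained from the existing genotypes. First, confirm that the DQ covariates capture DQ2.5 dosage, DQ2.2, DQ8 and the relevant combinations. Then add the strongest SNP to the regression, retest all the others, and repeat until none passes the prespecified threshold. Examine r² and D′ between index SNPs without a distance limit, and check whether their risk alleles share a haplotype. Only signals that survive this conditioning should be counted as independent, and their nearest genes should be treated as position labels, since the causal variant may lie far away.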